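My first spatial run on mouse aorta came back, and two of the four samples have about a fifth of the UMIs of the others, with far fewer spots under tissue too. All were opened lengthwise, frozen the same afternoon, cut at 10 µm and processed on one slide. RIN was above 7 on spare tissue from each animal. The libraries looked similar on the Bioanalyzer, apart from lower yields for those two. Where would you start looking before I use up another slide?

Start with the tissue images. My best bet is that those two sections caught less aortic wall. It is only about 50 to 100 µm thick, so a slight tilt or curl in an opened aorta greatly changes the area you cut.

1. Overlay the spots and total UMI counts on the histology. Fragments or narrow strips point to orientation. If visible tissue was missed by the mask, correct it and rerun the analysis.
2. Compare median UMIs per fully covered spot, in the same wall layer and at similar read depth. If they match, you simply had less tissue, which also explains the lower yields.
3. If counts per spot are low too, check reads and saturation. Low saturation means more sequencing could help. High saturation suggests cell-poor tissue or poor capture.
4. Look for folds or signs of detachment. If the tissue looks sound, check RNA from the blocks themselves, since spare tissue won't reveal damage during embedding. Permeabilization comes last, as two samples worked.

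Before using another capture slide, cut test sections onto ordinary slides and stain them until you see good coverage, then take the very next section. Freeze future aortas flat against the mold floor in a thin film of OCT. If you still get strips, try re-embedding on OCT already sectioned flat on the chuck, keeping the head angle and chuck rotation unchanged so the wall lies in the cutting plane. This may harm RNA in unfixed tissue, so compare RIN with and without it on spare pieces first. If you don't need the surface view, several cross sections per capture area are more reproducible.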